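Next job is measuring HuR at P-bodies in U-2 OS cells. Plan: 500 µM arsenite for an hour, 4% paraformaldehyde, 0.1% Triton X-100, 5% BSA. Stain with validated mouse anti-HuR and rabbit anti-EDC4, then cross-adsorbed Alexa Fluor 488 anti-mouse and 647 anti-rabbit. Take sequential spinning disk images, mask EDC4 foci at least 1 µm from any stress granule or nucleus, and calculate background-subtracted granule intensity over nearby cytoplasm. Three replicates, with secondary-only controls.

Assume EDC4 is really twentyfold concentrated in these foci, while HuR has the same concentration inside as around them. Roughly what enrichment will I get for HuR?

Let's start with the true HuR ratio, which is 1, and ask what could move it. Arsenite recruits HuR to stress granules, often beside P-bodies, and much HuR stays nuclear. Both sources cast haze, but our 1 µm exclusion is several times the lateral resolution. Provided we apply it above and below each focus, and to the reference cytoplasm, the remaining haze should be similar in both regions.

Next we follow the sample. Paraformaldehyde anchors proteins but can mask epitopes, while Triton opens membranes but can extract poorly fixed protein. To manufacture twofold enrichment, we would have to lose half the surrounding HuR while keeping all of it in P-bodies. That is unlikely with 0.1% Triton after 4% fixation. The washes likewise remove little crosslinked protein. BSA coats the sample and glass and can carry traces of bovine IgG, but any resulting background has no reason to follow EDC4.

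Could the bright EDC4 signal masquerade as HuR? If it supplied a fraction f of the cytoplasmic green signal, we would measure 1 + 19f, so about 5% would give a false twofold enrichment. However, Alexa 647 is barely excited at 488 nm and emits far beyond the green filter, and we image sequentially, so optical leakage should be far below that. The anti-mouse secondary could produce the same effect by binding rabbit IgG, but cross-adsorption against rabbit makes that small too. Our secondary-only controls test neither route, although omitting just anti-HuR would reveal both.

Finally, we subtract background from both regions and divide. Blur pulls the measured EDC4 enrichment below twentyfold, but a uniform HuR signal stays uniform. We should get a HuR ratio of roughly 1, meaning no enrichment, with individual foci scattering on either side.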